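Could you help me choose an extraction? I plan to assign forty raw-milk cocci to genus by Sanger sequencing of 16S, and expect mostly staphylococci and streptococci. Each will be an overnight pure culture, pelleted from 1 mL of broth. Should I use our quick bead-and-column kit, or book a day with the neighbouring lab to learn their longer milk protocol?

You are breaking thick-walled cells by force alone, and any that stay whole will be invisible. Similarly, jelly left on a fish retina probably keeps stain from the cells beneath, so that they go uncounted. In mixed milk communities, beating without enzymes first can shrink the shares of exactly your genera. Reports conflict, so people measuring proportions need to test for it.

To distort a profile, however, there must be different organisms in the tube, opening to different extents. Each of your tubes holds one. Whether you break a fifth of its cells or all of them, you will read the same sequence.

Take the quick kit. Beat, purify and amplify as usual, then match each trimmed read against a curated 16S database.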